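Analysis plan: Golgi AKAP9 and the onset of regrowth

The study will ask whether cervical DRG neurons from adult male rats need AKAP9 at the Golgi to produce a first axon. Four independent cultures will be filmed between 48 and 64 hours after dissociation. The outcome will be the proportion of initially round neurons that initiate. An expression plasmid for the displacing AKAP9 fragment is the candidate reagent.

Because the fragment reduces long-term viability in these neurons, making death confusable with failed initiation, we will restrict it to short readouts in healthy cells. Movies will compare CRISPR knockout, verified by AKAP9 and GM130 staining, with a non-targeting guide. Initiation will be scored blind among living neurons, with deaths tabulated separately.

The source of the harm is unresolved, and knockout may only delay it if Golgi AKAP9 loss is responsible. We will follow marked cells from 24 to 88 hours and conclude that initiation is defective only if survival matches controls.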